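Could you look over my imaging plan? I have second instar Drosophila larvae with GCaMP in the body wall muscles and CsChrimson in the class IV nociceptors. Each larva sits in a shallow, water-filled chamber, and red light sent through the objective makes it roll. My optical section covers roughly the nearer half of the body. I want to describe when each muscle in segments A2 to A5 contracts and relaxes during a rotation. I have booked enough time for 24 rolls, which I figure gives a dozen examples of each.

Expect closer to twenty contracting views and four relaxing ones. Muscles shorten as they enter the inner curve of the C-bend and relax as they leave it on the other side, and your section sees only one of these phases. Larvae roll toward the side receiving nociceptive input, so with light coming through the objective, the facing muscles are contracting about 80% of the time.

1. Split your booking between two triggers. Keep the nociceptor line for recruitment. For relaxation, activate the downstream Goro command neurons, which can give both views. Otherwise, allow about six rolls per relaxing view, or around seventy for your dozen.
2. Acquire at about 60 frames per second, since a rotation lasts roughly 1.6 seconds.
3. Give each roll one label for direction and another for visible phase. Directions can split evenly while phases do not. Report counts before exclusions, and analyze the phases separately.
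4. Count a muscle as active only if it brightens and shortens. Track a few identifiable muscles to confirm that ΔF/F rises toward the bend.
5. Align rolls with phase = (t − t0)/T, where t0 is when the ventral midline of A4 is centered and T is the time until it is centered again.
6. Take onsets only from contracting views. Muscles blur together inside the bend, so losing sight of one does not give you its offset.

Homologous muscles should activate almost together across segments, progressing ventral to dorsal on one side and dorsal to ventral on the other. Opposite directions should mirror each other. List any silent muscle as undetected in the visible phase.

The ratio rests on limited evidence, and stronger activation of the nearer nociceptors is only the likely cause. Tally your first session with each trigger before dividing the remaining time.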